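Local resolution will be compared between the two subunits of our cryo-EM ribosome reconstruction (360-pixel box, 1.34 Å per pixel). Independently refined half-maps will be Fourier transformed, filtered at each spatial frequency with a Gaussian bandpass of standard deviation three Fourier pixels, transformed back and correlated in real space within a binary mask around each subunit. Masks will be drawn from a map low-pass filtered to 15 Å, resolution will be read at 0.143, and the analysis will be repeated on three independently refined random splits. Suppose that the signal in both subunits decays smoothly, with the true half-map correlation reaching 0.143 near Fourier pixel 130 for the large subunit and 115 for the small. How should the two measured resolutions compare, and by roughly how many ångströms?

Resolution is the box width divided by the Fourier pixel at which the correlation falls to 0.143. The box is 360 × 1.34 = 482.4 Å wide, so pixel 130 corresponds to 3.71 Å and pixel 115 to 4.19 Å. Both crossings lie well inside the Nyquist limit of 2.68 Å, at pixel 180.

The Gaussian bandpass blends neighbouring frequencies, so we should consider whether it could move these crossings from where conventional shells would put them. Because both half-maps are filtered, their product is weighted by the square of the filter, which has a standard deviation of about 2.1 pixels. Symmetric averaging over that range barely changes a smooth curve. The remaining bias comes from curvature and from the stronger signal on the low-frequency side of the window. If signal power falls by roughly 10% per pixel, the crossing moves outward by about half a pixel or less, which is around 0.02 Å here. A substantial shift would need a sharp feature or a very steep drop near the threshold, and both curves decay smoothly. The small bias also acts in the same direction for both subunits, so it largely cancels in a comparison of crossings 15 pixels apart.

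The masks carry only coarse shape information and are applied after bandpass filtering, so they simply select the voxels to be correlated. We will read each subunit's crossing in each of the three splits and report the mean and spread, along with the paired difference.

The large subunit should measure about 3.7 Å and the small subunit about 4.2 Å, making the large subunit better resolved by roughly 0.5 Å.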